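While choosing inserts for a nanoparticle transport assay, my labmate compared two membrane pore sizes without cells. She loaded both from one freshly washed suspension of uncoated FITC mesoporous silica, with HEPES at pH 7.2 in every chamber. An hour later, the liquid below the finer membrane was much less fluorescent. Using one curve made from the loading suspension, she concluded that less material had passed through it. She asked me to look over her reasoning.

The deciding detail is that both inserts received the same uncoated particles in the same buffer. Low fluorescence can be mistaken for low transport when one formulation carries PEG-PEI, which can sharply dim fluorescein in mesoporous silica. No such coating is present here, and the pH is matched, so a given amount of material should give the same signal below either membrane. Her single curve is appropriate.

She should check that the readings share one gain setting and fall within the curve's linear range, then calculate concentration as (signal − buffer blank)/slope. Multiplying by the receiving volume gives the amount transferred, and dividing by the amount loaded gives the fraction that crossed. She can report that fraction for each pore size, together with the variation among replicate inserts.

Neither a brightness correction nor overnight alkaline digestion is needed for this comparison. I would accept her reading that less material passed through the finer membrane in that hour.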